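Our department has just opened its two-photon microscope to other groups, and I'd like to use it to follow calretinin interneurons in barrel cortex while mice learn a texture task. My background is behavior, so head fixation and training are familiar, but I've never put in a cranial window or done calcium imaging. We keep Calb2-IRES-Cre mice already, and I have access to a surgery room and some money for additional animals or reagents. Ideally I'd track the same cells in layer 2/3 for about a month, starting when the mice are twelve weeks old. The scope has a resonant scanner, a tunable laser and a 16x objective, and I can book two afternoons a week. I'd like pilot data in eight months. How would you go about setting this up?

I'd inject AAV1- or AAV9-Syn-FLEX-jGCaMP8m into your Calb2-IRES-Cre mice and implant the window and headplate in the same surgery. Adult injection targets cells expressing Cre now. A reporter cross such as Ai148 avoids injections and gives steadier expression, but takes breeding time and also labels cells that expressed calretinin only during development.

Operate at eight to nine weeks. Center a 3 mm craniotomy about 1.5 mm posterior and 3.3 mm lateral to bregma, and slowly inject 100 nL at each of three or four sites, 250 µm deep, at roughly 2 to 5 × 10^12 vg/mL. Seal with a 3 mm coverslip bonded to a 5 mm one. Window quality is the main hurdle, so learn from an experienced surgeon and budget five to ten practice mice. After recovery, locate the barrels by intrinsic imaging, then start habituation and water restriction.

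Image at 920 nm, 512 × 512 pixels and 30 Hz, 120 to 300 µm deep, starting around 30 to 50 mW under the objective. Save vessel maps and reference stacks for finding cells again. Co-injected FLEX-tdTomato helps identify quiet cells and motion artifacts. Suite2p handles registration and extraction, but check matches across days by eye. Record frame triggers, trials, licks and whisker video on one clock, because many calretinin cells express VIP and respond to movement and reward.

Two afternoons should accommodate three or four mice. Train daily on a matching rig, and choose textures that take two to three weeks to learn so you don't miss the transition.

Spend months one and two on approvals and surgical practice, and months three and four testing expression and tracking in three mice, finishing with calretinin staining to check specificity. That leaves time for two staggered learning cohorts and analysis. Implant five or six mice per cohort, since some windows will cloud.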